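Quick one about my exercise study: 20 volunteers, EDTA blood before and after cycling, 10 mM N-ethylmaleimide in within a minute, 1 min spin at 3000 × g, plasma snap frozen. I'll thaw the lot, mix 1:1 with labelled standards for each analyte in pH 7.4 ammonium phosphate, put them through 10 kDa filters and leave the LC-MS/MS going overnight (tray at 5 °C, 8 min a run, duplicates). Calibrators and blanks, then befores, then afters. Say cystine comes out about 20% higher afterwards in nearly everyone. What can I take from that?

Your run order is the first thing to weigh. Eighty injections take nearly 11 hours, so the afters wait about five hours longer on average. Could cysteine oxidise to cystine in that time? In untreated plasma it could, but you've capped the thiols with a large excess of N-ethylmaleimide, chelated metals, removed proteins and chilled the tray. Labelled cystine also tracks any loss or instrument drift. It wouldn't correct for newly formed cystine, but a 20% rise is roughly 10 µM, requiring about 20 µM free cysteine. That exceeds the usual reduced pool even before blocking, so queuing is an implausible explanation. Interleaving pairs is still a free improvement.

Cycling also shrinks plasma volume, often by roughly 5–15%. That concentrates proteins, but small solutes like cystine largely cross capillary walls with the water, so it is unlikely to explain your rise.

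You can take it that plasma free cystine really is about 20% higher after the cycling session. That fits a more oxidised extracellular state, but altered release or clearance could also raise it. Look at the cysteine/cystine balance from the same runs before calling it oxidative stress.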